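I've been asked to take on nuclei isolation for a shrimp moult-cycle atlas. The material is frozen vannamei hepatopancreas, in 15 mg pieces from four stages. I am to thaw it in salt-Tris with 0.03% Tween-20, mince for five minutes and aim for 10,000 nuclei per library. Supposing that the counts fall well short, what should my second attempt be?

My instinct would be to escalate. But the protocol already stacks several treatments aimed at the same end, and effective treatments can add up to less than a milder combination. I remember that yeast can gain fewer gene copies from two strong DNA nicks than from a strong and a weak one, possibly because the breaks obstruct repair.

Here thawing is the first strong push, and detergent is the second. A shortfall could well be breakage, and escalating would deepen it at every stage.

The remedy comes from experience with this tissue, qualitative though that is. The thaw in buffer has already let the nuclei out, and Tween, probably reaching them unprotected, can render them useless. I'll therefore drop it entirely, and preferably from the first attempt. Each frozen piece goes into 1 mL of buffer on ice for one minute of mincing, 30 seconds with a P1000 and 30 with a P200. Debris comes out on a 40 µm strainer and then a 20 µm one.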